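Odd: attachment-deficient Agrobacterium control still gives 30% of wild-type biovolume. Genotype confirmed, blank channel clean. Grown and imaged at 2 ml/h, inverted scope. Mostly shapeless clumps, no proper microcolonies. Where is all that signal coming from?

Most likely you're imaging clumps that have settled on the coverslip. On an inverted scope the glass is the floor, and 2 ml/h is usually too gentle to clear it.

- On a spare wild-type channel, raise the flow stepwise until drifting cells clear without biofilm tearing. Flush every channel at that rate and duration before staining, viewing the same fields before and after. Settled clumps should roll away, though fragile biofilm can too.
- Next time, use a clump-free inoculum and grow with the coverslip uppermost, flipping and flushing just before imaging.
- If the clumps hold fast, suspect cellulose-mediated aggregation, which can persist without the polar adhesin. Calcofluor staining would support that. Check viability with propidium iodide too, since SYTO 9 also stains dead cells.

If the signal persists, plate the effluent and check a few colonies for wild-type carryover. Otherwise, report the viable biomass that withstands flushing as the mutant's baseline, alongside coverage in the layer touching the glass.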